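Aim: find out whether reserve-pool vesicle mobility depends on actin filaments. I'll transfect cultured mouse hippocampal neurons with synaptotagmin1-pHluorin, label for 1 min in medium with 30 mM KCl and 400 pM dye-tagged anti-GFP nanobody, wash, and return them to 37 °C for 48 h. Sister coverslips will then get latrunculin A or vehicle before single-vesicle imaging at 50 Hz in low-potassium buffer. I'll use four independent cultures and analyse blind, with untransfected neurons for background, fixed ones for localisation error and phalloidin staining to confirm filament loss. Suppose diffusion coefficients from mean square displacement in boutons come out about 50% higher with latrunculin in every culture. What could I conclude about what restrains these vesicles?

I could conclude that actin filaments, directly or indirectly, help restrain these vesicles in resting boutons, since removing filaments raises their apparent diffusion coefficient about 1.5-fold.

The comparison supports this well. Sister coverslips share their labelling and chase, the vehicle covers solvent effects, analysis is blind, and phalloidin confirms that the drug worked. The effect also repeats in all four cultures, which are the units to use for statistics. Localisation error adds an offset to mean square displacement and would not explain a steeper slope.

The point most worth weighing is whether the labelled vesicles really belong to the reserve pool, given that they had to recycle to take up nanobody. Over 48 h, labelled vesicles have ample time to mix into the cluster and largely move out of active recycling, although some may still cycle. Because latrunculin is added only after the chase, both groups start with the same mixture, so differences in labelling or pool entry cannot create the effect. A small recycling minority would also need a very large speed-up to account for the whole increase.

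As for mechanism, the result fits tethering to actin, obstruction by an actin mesh, or actin supporting the synapsin-based cluster, and it does not choose among them or make actin the only restraint. I would record that reserve-pool vesicles, defined by the 48 h chase, are about 50% more mobile after actin depolymerisation.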